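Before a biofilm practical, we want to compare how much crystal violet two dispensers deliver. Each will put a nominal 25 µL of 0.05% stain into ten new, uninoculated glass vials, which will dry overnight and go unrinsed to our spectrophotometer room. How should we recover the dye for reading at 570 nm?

Best answer: Extracting two groups and comparing only the extracts can be risky if one group clings to more of the target. With stained biofilms, a treatment can change how much violet resists ethanol, so matching readings may hide a difference that a further elution in 10% acetic acid exposes.

That requires an attached layer whose grip differs between groups. Your vials contain no cells or matrix, just the same ethanol-soluble dye on the same glass.

A single ordinary elution will do. Add 5 mL of ethanol, cap, and shake gently for an hour with the dried spot covered. Read against ethanol, and compare the dispensers' means and scatter.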